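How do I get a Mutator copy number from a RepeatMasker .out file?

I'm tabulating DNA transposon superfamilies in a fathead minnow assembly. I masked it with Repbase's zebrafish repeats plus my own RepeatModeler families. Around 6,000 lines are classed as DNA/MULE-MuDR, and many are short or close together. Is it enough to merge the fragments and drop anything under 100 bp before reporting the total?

Merging prevents double counting, but the larger question is whether those families are Mutator-like elements (MULEs) at all. RepeatMasker takes the class straight from the library, so one wrong header misclassifies every copy. Repbase's zebrafish Mutator entries have lacked recognisable MULE transposases, and your RepeatModeler families may have been named after them. Your whole total could be affected.

Work in this order:

1. Extract the consensus for every family behind those lines.
2. Translate each in six frames and search against trusted transposases covering diverse MULE clades and other superfamilies, especially the related hAT and P. Remove the entries you are testing from the references, or they will confirm themselves.
3. Add candidates to a curated MULE DDE domain alignment, for instance by profile alignment in MUSCLE. This step matters most. Look for all three catalytic residues in register, together with the conserved blocks around them. Resolve doubtful but alignable cases with a maximum-likelihood tree, and keep unalignable ones out of it.
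4. Use structure only as corroboration. Target site duplications are typically 8–11 bp, but terminal inverted repeats can be missing or hundreds of bases long. A zinc finger is insufficient.
5. Mark families without a recognisable transposase as unconfirmed, unless both their termini and their target site duplications tie them to one that passed.
6. Run tBLASTn against your assembly with one transposase per known MULE clade, and put any new families through the same checks.
7. Make sure that known divergent MULEs held out of your references pass. Otherwise your test is too insensitive.
8. Now merge fragments and count insertions from the validated families, listing the others separately.

If everything fails, put "none confirmed" in the table with the raw count beneath it. That leaves room for old or nonautonomous elements that have lost the domain, and the evidence on whether vertebrates carry true MULEs is thin. If you cannot do the checks, label the figure "unverified". None of this tells you how often your other superfamily labels are wrong.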